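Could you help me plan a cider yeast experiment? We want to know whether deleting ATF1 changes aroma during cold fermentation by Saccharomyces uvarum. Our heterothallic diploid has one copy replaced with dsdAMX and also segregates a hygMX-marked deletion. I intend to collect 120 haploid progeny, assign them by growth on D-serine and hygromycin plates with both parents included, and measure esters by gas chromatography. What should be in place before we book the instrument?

Verify the ATF1 assignments before you run the fermentations. In Saccharomyces cerevisiae progeny, dsdAMX plate calls can be wrong more often than antibiotic calls, on the order of one in ten or more. That is known from only one locus in one cross and has not been established for your species, so find out how your own plates perform.

Including the parents will not tell you, since the progeny carry combinations of alleles that neither parent has. Nor will a 60:60 split, because mistakes in the two directions can offset each other. If the alleles are balanced and errors are random and symmetric, miscalling 10% of strains would make an ester difference look about 20% smaller than it is.

1. Make the stocks that will inoculate the fermentations, and record their plate calls. Ordinary plate scoring is reasonable for hygMX.
2. Select 20 progeny that grow on D-serine and 20 that do not, with hygromycin-resistant and sensitive strains in each set. Include the two parents.
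3. Assay the deleted and intact alleles by PCR. I would first try colony PCR with a shared primer flanking ATF1, a second within dsdAMX and a third within ATF1, designed to give a different band size for each allele.
4. Retest discrepancies. If any holds up, genotype all 120 progeny and review your D-serine medium.
5. If there are none, divide 3 by the number of progeny tested to get an approximate 95% upper limit on the error rate. Forty gives 7.5%, which could still shrink an effect by about 15%. Test more if that would obscure an aroma difference you care about.
6. Log PCR results separately from plate results, correct the disagreements, and leave unresolved genotypes blank.

Book the instrument once the sample has met your tolerance or the full set has been typed.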